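A rapid test strip is meant to catch a labelled target at a visible line. If the same antibody does both labelling and catching, more label can make the line fainter. The label arrives first, and probably fills the sites by which the target would be caught.

Now take a viral polymerase that holds its template rigidly. A badly fitting primer gives some product until one more nucleotide joins the mix and, probably, takes its seat. Each system has two claimants for something that only one can have.

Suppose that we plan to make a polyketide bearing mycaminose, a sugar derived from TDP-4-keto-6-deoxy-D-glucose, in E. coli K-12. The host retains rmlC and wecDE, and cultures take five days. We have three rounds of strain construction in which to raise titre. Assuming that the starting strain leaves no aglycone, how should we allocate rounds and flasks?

Again there are rival claims, and one user's share comes out of another's. Host enzymes consume the precursor that mycaminose needs. With the related sugar desosamine, adding the pathway can collapse polyketide output without leaving aglycone, for reasons unknown, and deleting the rivals can lift titre over tenfold. For mycaminose this is only a suspicion, but three rounds on the synthase might miss the biggest gain.

Complete conversion cannot justify leaving sugar supply off the schedule. Spend the first six flasks on triplicates with and without the sugar genes, and compare total molar polyketide. If the outputs are similar, begin with the synthase. If the glycosylating strain is far lower, use round one to remove rmlC and wecDE, keeping rmlA and rmlB. Test extra sugar genes in round two and synthase changes in round three, each in triplicate against its parent.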